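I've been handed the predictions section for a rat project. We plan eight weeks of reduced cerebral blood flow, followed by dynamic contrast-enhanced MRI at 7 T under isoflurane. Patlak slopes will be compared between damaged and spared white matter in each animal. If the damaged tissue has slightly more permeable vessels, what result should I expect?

The treatment could remodel the exchange network as well as weaken it. Whenever area and leakiness both change, their combined throughput can go up, go down or stay put.

Losing capillaries could flatten our slope difference and make us miss real damage, while gaining them could exaggerate it. Human lesions can have fewer, wider vessels, although labs disagree about which way plasma volume (vp) moves. For these rats, that is only a suspicion to check.

So I'll predict a higher slope provided surface is roughly preserved or increased, since the slope combines surface with permeability. We'll report vp from the intercept, and the within-animal contrast with and without it as a covariate. Widened vessels carry more plasma per unit wall, so a contrast that disappears won't refute leakiness. I'll request sections for vessel length density and diameter, which should show whether surface and vp part company.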